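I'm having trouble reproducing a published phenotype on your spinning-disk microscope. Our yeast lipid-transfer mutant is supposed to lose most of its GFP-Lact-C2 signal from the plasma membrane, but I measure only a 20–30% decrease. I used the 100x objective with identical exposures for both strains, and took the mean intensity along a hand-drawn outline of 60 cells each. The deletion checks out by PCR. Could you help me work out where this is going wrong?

My first suspect is the measurement. Probe released from the membrane raises cytoplasmic fluorescence, which blurs into your outline, while unsubtracted background further shrinks the difference.

On your existing images, subtract a cell-free background, draw line scans across the rim at the cell's equator, and compare membrane-to-cytoplasm ratios. Use mothers at similar stages, since small buds are PS-rich, and check that wild-type rims aren't saturated.

If the mutant still has a crisp rim, the difference is probably biological. Match the paper's medium, temperature and growth phase, and check its exact genotype, because paralogues such as Osh6 and Osh7 overlap.

Next session, bring fresh transformants and, if possible, a cho1 deletion grown with 1 mM ethanolamine. It lacks PS, so it shows what complete loss looks like on this microscope.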